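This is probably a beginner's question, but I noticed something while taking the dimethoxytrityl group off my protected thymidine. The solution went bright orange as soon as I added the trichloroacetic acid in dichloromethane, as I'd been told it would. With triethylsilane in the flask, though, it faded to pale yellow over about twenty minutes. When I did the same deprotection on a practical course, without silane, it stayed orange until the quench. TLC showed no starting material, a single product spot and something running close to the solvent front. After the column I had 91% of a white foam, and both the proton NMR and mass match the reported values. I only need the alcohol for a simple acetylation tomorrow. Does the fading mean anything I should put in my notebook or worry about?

There's nothing to worry about, because the fading is exactly what triethylsilane is meant to do. The orange colour is the dimethoxytrityl cation released by the acid. The silane hands it a hydride, turning it into colourless 4,4′-dimethoxytriphenylmethane, which is almost certainly your spot near the solvent front. On your practical course there was nothing to trap the cation, so the colour lasted until the quench. Trapping it also stops the group from going back onto your alcohol, which helps the reaction finish.

For your notebook, something like this is enough: "Bright orange on adding acid, fading to pale yellow over about 20 minutes, consistent with reduction of the DMT cation by triethylsilane. High-running spot attributed to the reduced trityl by-product."

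With 91% and a matching NMR and mass, you can go straight on to the acetylation.

1. Leave the foam under high vacuum overnight, then coevaporate it once or twice with dry pyridine. Foams hold on to solvent, and any methanol or water will consume acetic anhydride.
2. Dissolve it in dry pyridine at about 0.2 M, add 2 to 3 equivalents of acetic anhydride per hydroxyl at 0 °C, and let it warm to room temperature. It usually takes a few hours, and 5 mol% DMAP will speed it up if necessary.
3. Follow it by TLC against a little saved alcohol, looking for a faster spot. Dry the plate well before running it, since pyridine absorbs UV and can hide your compound.
4. Quench with a little methanol, concentrate, and coevaporate with toluene to remove the pyridine. Take it up in ethyl acetate, wash with bicarbonate and brine, then dry and concentrate.

You should see a new three-proton singlet near 2.1 ppm for each acetate, just downfield of the thymine methyl at about 1.9 ppm.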